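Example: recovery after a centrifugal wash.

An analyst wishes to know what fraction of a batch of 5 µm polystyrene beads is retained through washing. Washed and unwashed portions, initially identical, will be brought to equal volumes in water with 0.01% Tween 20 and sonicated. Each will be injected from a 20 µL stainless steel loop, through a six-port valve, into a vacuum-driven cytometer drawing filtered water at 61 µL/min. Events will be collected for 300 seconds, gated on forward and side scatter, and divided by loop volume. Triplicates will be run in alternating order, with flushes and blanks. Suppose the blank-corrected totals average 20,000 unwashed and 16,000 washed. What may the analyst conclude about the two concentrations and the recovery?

Start with the beads in the centrifuge tube. They can leave with the supernatant or stay on the plastic, and both are real losses that you want to measure. They could also survive as clumps, which would count once or fall outside the gate. To explain the whole difference through doublets counted once, 40% of the washed beads would have to be paired. That is unlikely after sonication in Tween, and it would be conspicuous on the scatter plot.

Next the beads enter the loop and are drawn toward the detector. Those near the wall move slowly, and 5 µm beads barely diffuse into faster streamlines, so some could arrive after recording ends. However, 300 seconds delivers 305 µL, or about fifteen loop volumes. A rough laminar-flow estimate leaves about 2% in the loop by then, with a little more in ordinary connecting tubing. Both portions should lose the same fraction, so this slightly lowers the concentrations and cancels in the recovery.

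Along the same path, beads could settle or stick to the steel and valve. Settling at roughly 0.7 µm/s moves them only about 14 µm during one 20-second loop turnover, in a bore hundreds of micrometres wide. Surfactant and low salt discourage adhesion. A loss of a few percent is plausible, but creating your difference would require an extra 20% loss from the washed portion alone, although both contain the same beads in the same medium. Flushes, blanks and alternating order cover carryover and drift.

You can therefore report about 1,000 beads/µL (1.0 million per mL) unwashed and 800 beads/µL (0.8 million per mL) washed. Because the final volumes are equal, recovery is about 80%. The concentrations carry the loop's volume tolerance and may be slightly low, while the ratio is largely free of both effects.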